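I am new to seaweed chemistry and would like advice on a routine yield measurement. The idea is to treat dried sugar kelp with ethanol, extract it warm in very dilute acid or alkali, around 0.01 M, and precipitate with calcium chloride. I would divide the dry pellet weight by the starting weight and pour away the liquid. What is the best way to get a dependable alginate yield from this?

Keep the liquid, because some alginate from these extracts survives the calcium step and settles out when ethanol is added. The pellet needs attention too. Its measured mannuronic acid, one of the two units of alginate, reaches only about a twentieth of its mass, and it holds more of the fucoidan marker fucose. Chances are that your simple ratio would come out too high.

Set up the precipitation in triplicate, washing one half of every pellet and leaving the other untouched. Obtain dry mass and ash for both. Quantify fucose and mannuronic and guluronic acids in the pellets and liquids, with a known alginate hydrolysed beside them to show recovery.

If washing leaves an alginate-poor solid, or the liquid retains uronic acids, start by trying this calculation. Bring down a second precipitate with four volumes of ethanol. Multiply each precipitate's dry mass by its recovery-corrected total uronic acid fraction and by 0.907, add the results, and express the sum as a percentage of dry seaweed.

Rely on weight alone only once the washed pellet proves nearly pure calcium alginate with little left dissolved.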